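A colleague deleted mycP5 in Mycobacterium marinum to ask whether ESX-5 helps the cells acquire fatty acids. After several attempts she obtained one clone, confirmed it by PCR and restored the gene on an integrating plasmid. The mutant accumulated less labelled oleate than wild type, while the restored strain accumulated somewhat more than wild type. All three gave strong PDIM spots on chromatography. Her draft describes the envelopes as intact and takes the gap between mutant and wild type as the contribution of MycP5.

She should compare ampicillin sensitivity in the exact parent, the mutant and the complemented strain before interpreting that gap. Because mycP5 is normally essential unless the outer membrane leaks, her clone may have survived through an unrelated envelope defect. Strong PDIM spots exclude only one such defect.

For each strain, she should dilute a culture at OD600 1.0 tenfold into 0.5% agar at 37°C and pour 10 ml onto each of at least three 7H10 plates. Each gets a disc with 200 µg ampicillin and 25 µg clavulanic acid, which blocks the native beta-lactamase. Once lawns are continuous at the usual growth temperature, she can compare zone areas, π × (diameter/2)², against replicate scatter and, ideally, a PDIM-deficient control.

The complemented strain matters most, since it regains the gene but keeps the clone's background. If it shares the mutant's hypersensitivity despite secreting PE_PGRS proteins again, a secondary defect is likely. Her draft should then claim only the uptake change reversed by complementation, and state that the leaky background may hide further uptake defects.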